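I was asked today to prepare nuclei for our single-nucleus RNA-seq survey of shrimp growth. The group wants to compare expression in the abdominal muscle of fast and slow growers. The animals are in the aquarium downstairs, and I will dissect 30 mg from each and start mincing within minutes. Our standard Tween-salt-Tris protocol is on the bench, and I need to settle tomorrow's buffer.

Is there any reason to drop the Tween? It becomes a hazard in fragile frozen tissue such as shrimp hepatopancreas, where thawing has already freed the nuclei and detergent attacks them directly. My muscle will come straight from live animals, with no freezing to open the fibres, so their membranes will still need lysing. I'll use the standard buffer with 0.03% Tween-20, mince on ice for five to ten minutes, then filter and wash. As always, I'll look at a stained aliquot for free, intact nuclei before loading.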